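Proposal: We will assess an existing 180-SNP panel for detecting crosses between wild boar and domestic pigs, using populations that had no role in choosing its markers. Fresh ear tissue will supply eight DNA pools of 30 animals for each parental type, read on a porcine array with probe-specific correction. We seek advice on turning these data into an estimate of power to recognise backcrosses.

Review: Most referees would worry about testing markers on the populations used to select them, but your new populations dispose of that.

I am more interested in the fact that all sixteen samples undergo one type of measurement. When that is so, splitting or repeating them can give close agreement around a wrong value. Cell biologists face this when timing export with several proteins freed from the same tether: if starvation slows release, all will falsely suggest slow transport.

Here the common step is reading frequencies from mixed DNA. In salmon, this can overstate Fst despite excellent correlation with true frequencies, probably in part because rare shared alleles score as absent. For pigs that is only a suspicion, but holdout pools could not dispel it, and you might promise to detect backcrosses that would escape you.

Please budget for individually genotyping the members of several pools not used in calibration. Compute Fst from each data type against an identical comparison population, genome-wide and for the panel. Set apparently fixed frequencies to 0.025 or 0.975, refining that margin from the alleles your pools miss. Next, sample Beta(200f, 200(1 − f)) for each frequency f, retaining the first draw closer to the other parent. Simulate backcrosses once panel Fst has fallen by at least any measured inflation.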